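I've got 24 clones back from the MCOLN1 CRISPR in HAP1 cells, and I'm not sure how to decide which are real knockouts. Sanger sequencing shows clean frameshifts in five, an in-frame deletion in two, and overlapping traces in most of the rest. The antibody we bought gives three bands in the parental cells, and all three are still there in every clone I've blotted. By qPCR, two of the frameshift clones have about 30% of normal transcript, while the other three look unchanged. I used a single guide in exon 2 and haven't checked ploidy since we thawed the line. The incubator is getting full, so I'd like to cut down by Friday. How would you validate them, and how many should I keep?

Keep the five frameshifts, freeze backups by Friday, and aim to validate three. Discard the in-frame and mixed clones. Unchanged transcript doesn't exclude a knockout, since nonsense-mediated decay varies, and your antibody is probably nonspecific.

- Test function first, starting with the two low-transcript clones. With Fura-2 in calcium-free buffer, the response to 20 µM ML-SA1 should disappear, while ionomycin still works. If parental responses are weak, use lysosomal patch clamp or targeted mass spectrometry.
- Run RT-PCR across exon 2 and sequence the products, looking for in-frame skipping.
- Check ploidy by propidium iodide flow cytometry, because HAP1 cells readily become diploid, and match your controls accordingly.
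- Rescue your phenotype by re-expressing MCOLN1, since clones from one guide can share off-target edits.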